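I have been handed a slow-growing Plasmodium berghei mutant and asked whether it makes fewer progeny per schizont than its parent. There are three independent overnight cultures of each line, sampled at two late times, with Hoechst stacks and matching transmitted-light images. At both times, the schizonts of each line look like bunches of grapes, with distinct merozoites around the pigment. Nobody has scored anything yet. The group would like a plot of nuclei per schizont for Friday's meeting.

These spots form as the parasite copies its genome and segregates the copies inside intact nuclear envelopes. The last nuclear division comes when the cell segments. If this mutant stopped short of making merozoites, several spots might occupy one nucleus, and I would need separate counts of Giemsa nuclei and Hoechst foci to look for a failed division.

Here, though, both lines form distinct merozoites. Segmentation has happened, and each daughter has a nucleus with one genome. An ordinary spot count will answer the question.

First, I will have someone code the filenames so that I score without knowing the line.

Second, I will fix the inclusion rules. I want intact, segmented schizonts with a single pigment mass. I will leave out burst clusters, overlapping cells and multiply infected cells, and keep a record of the exclusions for both lines.

Third, I will count through the full depth of each stack, marking every nucleus once so that I neither miss those lying above one another nor recount them in adjacent planes. I will aim for 100 schizonts per culture at each time, using the same display settings throughout.

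Fourth, I will recount a handful of fields to check my consistency. After decoding, I will also check that the parent falls near the usual 12–13 merozoites. A value far from that would send me back to the scoring and the culture conditions.

Fifth, I will plot the distributions and each culture's mean, keeping the two times apart. I will compare the lines using the independent cultures as replicates and give the difference with its uncertainty.

The axis can read "nuclei per segmented schizont". A lower count would support fewer progeny per schizont. If the counts are alike, we should look elsewhere for the cause of the slow growth.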